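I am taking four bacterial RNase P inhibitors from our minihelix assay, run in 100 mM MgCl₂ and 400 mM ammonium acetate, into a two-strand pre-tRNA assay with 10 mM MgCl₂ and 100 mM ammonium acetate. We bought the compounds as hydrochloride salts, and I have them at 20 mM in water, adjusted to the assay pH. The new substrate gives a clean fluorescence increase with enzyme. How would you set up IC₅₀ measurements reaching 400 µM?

How much organic solvent RNase P tolerates depends on its substrate and buffer. A high-magnesium, high-salt minihelix reaction can accept 30% DMSO, whereas a pre-tRNA-like reaction with fewer ions may accept only around 2%. People carrying DMSO stocks across therefore sometimes need PEG 200 instead. Your stocks are aqueous, so there is no cosolvent to titrate or replace, and a standard dose-response experiment is appropriate.

First record an uninhibited time course to find the linear window. Prepare twelve twofold dilution points in assay buffer, with a highest final concentration of 400 µM, and check that the compounds stay dissolved. Run triplicates with no-compound and no-enzyme controls. Subtract background, express each initial rate as a fraction of the uninhibited rate, and fit a four-parameter logistic curve.

Verify inhibition at a few doses on a denaturing gel. Do not be alarmed if the IC₅₀ values move away from the minihelix values, because potency often changes with substrate and buffer. Follow promising compounds with enzyme-binding and substrate-displacement measurements, and test for binding to the substrate alone.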